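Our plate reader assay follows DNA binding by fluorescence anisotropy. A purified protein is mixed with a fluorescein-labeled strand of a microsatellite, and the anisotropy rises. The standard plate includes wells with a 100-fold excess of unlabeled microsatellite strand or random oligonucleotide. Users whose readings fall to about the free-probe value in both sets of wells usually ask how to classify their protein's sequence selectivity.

1. Withhold the classification for now. Competition in a well obeys the same mass action as in a gel shift. If probe saturates a limiting amount of protein, DNA with one tenth the affinity displaces roughly 90% at this dose, so selective proteins can read near baseline too.
2. Obtain labeled versions of the original strand, its complement, the duplex and scrambles of the same length and composition. The best target may be one the first plate never contained.
3. Include several repeat numbers at one overall length, because a single unit may be too little to bind.
4. Titrate protein into each DNA without competitor. Keep DNA well below the dissociation constant (Kd), or tight binders will all look alike.
5. Confirm that binding leaves fluorescence intensity steady, then fit the anisotropy increase to ΔA = ΔAmax × P/(Kd + P), where P is protein concentration. Very weak binding yields only a lower limit on Kd.
6. Express selectivity as ratios of apparent Kd values. These describe purified components and do not show where the protein binds in cells.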